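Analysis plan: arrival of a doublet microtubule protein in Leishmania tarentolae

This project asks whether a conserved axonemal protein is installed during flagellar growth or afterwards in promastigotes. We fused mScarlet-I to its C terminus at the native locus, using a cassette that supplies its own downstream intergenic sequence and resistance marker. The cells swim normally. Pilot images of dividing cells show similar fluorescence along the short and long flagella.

The cassette's downstream sequence displaces the gene's own 3′ UTR, a major site of expression control in trypanosomatids. In Trypanosoma brucei, C-terminal tagging can make a late protein appear early despite correct localisation, possibly through this replacement or through disturbed interactions. That evidence is narrow, and C-terminal fusions can preserve a preference for mature flagella in Leishmania, so we will test our construct directly.

We will build a second line carrying mScarlet-I at the N terminus, with the native 3′ UTR intact. We will analyse dividing cells whose new flagellum is clearly the shorter. For each flagellum, signal density will be intensity minus background, divided by length. New-to-old density ratios will be plotted against new flagellum length for each line separately.

Ratios around one in both lines will support installation during growth. Low ratios confined to the N-terminal line will suggest masked late addition. Because N-terminal tagging can also perturb a protein, any disagreement will be settled by immunostaining untagged cells. Until then, the pilot result will be attributed to the fusion alone.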